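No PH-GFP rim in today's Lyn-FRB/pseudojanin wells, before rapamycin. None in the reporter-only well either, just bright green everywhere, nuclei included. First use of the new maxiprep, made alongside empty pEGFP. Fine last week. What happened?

My bet is that the new maxiprep is empty pEGFP, through swapped tubes, cultures or labels. Bright green throughout the cell and nucleus is what free GFP looks like, and the reporter-only well rules out pseudojanin as the cause.

The possibilities, in order, are:

1. The two preps were swapped. In that case the tube labelled pEGFP should give a rim, and you can relabel both once sequencing confirms it.
2. The PH-GFP prep contains mostly or entirely empty vector, from a wrong inoculum or cross-contamination. Selection won't catch this if both use kanamycin. Retransform from the old stock and prep from a verified single colony.
3. You picked a clone with a deleted or mutated PH domain. This is much less likely, and the fix is again a fresh prep.

The quickest check is to digest both new preps alongside last week's DNA, using enzymes that release the insert. The PLCδ1 PH insert is roughly 500 bp, so a swap will be obvious today. PCR across the cloning site also works and can reveal a mixture as two bands. Send both for whole-plasmid sequencing too, since a read within GFP won't distinguish them.

Meanwhile, transfect three wells with old PH-GFP, new PH-GFP and new pEGFP. Tomorrow, a rim from the supposed pEGFP confirms a swap, while a rim only from the old DNA means you should remake the prep. If the old tube looks empty, rinsing it with 10 µl of water usually recovers enough to transform.

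Should the new prep sequence correctly, remeasure its concentration and try a quarter to half as much, because heavy expression can mask the rim. A look at today's dimmest cells, with the detector out of saturation, will help here, as they should still have outlines if dose is the problem.

Today's wells can't report depletion, but you can still add rapamycin to check pseudojanin recruitment. Repeat the experiment with the old or newly verified DNA.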